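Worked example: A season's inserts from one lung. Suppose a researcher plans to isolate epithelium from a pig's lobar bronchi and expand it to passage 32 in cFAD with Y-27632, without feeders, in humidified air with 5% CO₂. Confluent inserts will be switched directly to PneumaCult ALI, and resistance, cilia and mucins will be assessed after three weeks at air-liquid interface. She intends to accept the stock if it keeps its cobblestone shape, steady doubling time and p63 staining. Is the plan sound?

Resistance, cilia and mucins come from a sheet that stays intact through weeks of differentiation, whereas her acceptance measurements all come from dividing cells. The two can disagree. By about passage 30 at ambient oxygen, pig bronchial cells can meet all her criteria and cover an insert, only to disintegrate within about two weeks of air exposure. Why this happens is unresolved. The defect is carried in from expansion, and neither reduced oxygen nor Y-27632 rescues it during differentiation.

The most important change therefore comes on the day of isolation, when the cells should go into a tri-gas incubator at 2% O₂, 5% CO₂ and 37 °C. Plate them on collagen I at 10 µg/cm². Use cFAD, which is 75:25 DMEM:F12 with 10% fetal bovine serum and the cFAD supplements, plus 10 µM Y-27632. Bank early vials and keep these conditions throughout expansion. The growth rate will barely differ from that in air.

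For differentiation, move the inserts to ambient oxygen and include 10 µM Y-27632 in the new medium, because gaps generally open without it. This produces intact, high-resistance monolayers with cilia and mucins, although mucin is less abundant than at early passage. Accept the stock only after testing these functions at the working passage.

Any existing ambient-grown stock deserves a test before it is replaced. Differentiate early and late passages from the same donor at ambient oxygen, each with and without inhibitor, and follow detachment and resistance for 21 days. If late cells hold and make cilia and mucins, the existing method can stay. If both ages fail, troubleshoot differentiation. If only late cells fail, return to early stocks.

Her original conditions are adequate around passage 2, but no safe upper passage is established. She should expand at 2% O₂ for passage 32, or redesign around low-passage vials if she lacks the equipment.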